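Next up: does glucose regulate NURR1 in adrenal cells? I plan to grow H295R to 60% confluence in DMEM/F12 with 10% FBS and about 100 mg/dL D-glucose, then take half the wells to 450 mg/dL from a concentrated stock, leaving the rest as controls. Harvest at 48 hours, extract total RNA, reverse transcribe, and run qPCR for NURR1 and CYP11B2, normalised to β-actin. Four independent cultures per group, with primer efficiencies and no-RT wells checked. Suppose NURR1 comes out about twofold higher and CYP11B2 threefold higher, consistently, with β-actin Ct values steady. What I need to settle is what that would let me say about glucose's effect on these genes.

Your two groups differ in osmolality as well as glucose. Going from 100 to 450 mg/dL adds about 19 mM, raising osmolality by roughly 6–7%. NURR1 is stress responsive, so this deserves thought, but typical hypertonic gene responses involve rises several times larger. Glucose also enters cells, and they have two days to adjust their volume. Moreover, increased tonicity tends to suppress aldosterone production in glomerulosa cells. A small osmotic shift is therefore an unlikely explanation for sustained twofold and threefold inductions.

The controls will also consume some of their glucose, which could turn the comparison into fed versus starved. That would require near exhaustion of their 5.6 mM. With subconfluent, slowly growing H295R in a normal medium volume, a partial fall is more likely, and a glucose reading on spent medium would confirm it.

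Normalisation only cancels loading differences if β-actin itself is unaffected. It would need to fall by about one cycle to manufacture the NURR1 result, and 1.6 cycles for CYP11B2. Steady Ct values at equal RNA input exclude that.

You could reasonably say that high glucose raises NURR1 mRNA about twofold and CYP11B2 mRNA about threefold in H295R cells at 48 hours. Adding wells with 19.4 mM L-glucose or mannitol would formally establish that the effect is not osmotic, and I would expect them to resemble your controls. The result would not yet show that NURR1 drives CYP11B2, which needs a knockdown, or that aldosterone secretion rises, which needs measuring directly.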